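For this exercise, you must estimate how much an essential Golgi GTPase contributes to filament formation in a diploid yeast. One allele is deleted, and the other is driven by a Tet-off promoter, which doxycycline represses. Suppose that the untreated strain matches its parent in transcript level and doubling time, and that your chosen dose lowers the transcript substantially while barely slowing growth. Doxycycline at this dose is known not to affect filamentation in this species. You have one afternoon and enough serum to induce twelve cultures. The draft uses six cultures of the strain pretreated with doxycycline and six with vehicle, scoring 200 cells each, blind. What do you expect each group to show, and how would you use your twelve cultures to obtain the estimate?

The easy prediction is that vehicle cultures filament normally and doxycycline cultures filament less. I assume this is Candida albicans, where I know serum at 37 °C usually gives germ tubes on most cells within two hours. Sickness is an unlikely explanation for any drop because growth barely slows, and a direct drug effect is already excluded. Lingering protein could blunt the knockdown, which limits my claim to partial depletion.

But is the vehicle group really normal? Its transcript and doubling time match the parent's, presumably during budding. Since a substantial transcript loss barely affects growth, doubling time is on a plateau and tells me little about spare capacity. A germ tube extending perhaps 15 to 20 micrometres an hour needs sustained delivery to one tip and may be much more sensitive to supply.

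The parent can meet that demand using two native promoters, whereas my strain has one artificial promoter that need not respond to serum. If native expression doubled on induction, my untreated strain would have only half the normal amount just when it mattered. I do not know that this happens, but nothing stated excludes it.

Suppose the parent gave 90% filaments, vehicle 45% and doxycycline 30%. The draft would report a 15-point contribution while missing most of a 60-point deficit. No amount of replication within the engineered strain would reveal that.

Checking is cheap. Counting 200 cells gives at most about 3.5 points of sampling error per culture. With total scatter near seven points, going from six to four cultures per group raises the standard error of a difference from about four points to five.

I expect the parent to filament well and, with moderate confidence, doxycycline to give fewer and shorter filaments. Vehicle may match the parent, but could already be impaired. I will induce four parent cultures with vehicle, four engineered cultures with vehicle and four with doxycycline, all scored blind. I will report vehicle minus doxycycline as the effect of repression, and any parent-to-vehicle gap separately as a strain defect plausibly caused by insufficient GTPase.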